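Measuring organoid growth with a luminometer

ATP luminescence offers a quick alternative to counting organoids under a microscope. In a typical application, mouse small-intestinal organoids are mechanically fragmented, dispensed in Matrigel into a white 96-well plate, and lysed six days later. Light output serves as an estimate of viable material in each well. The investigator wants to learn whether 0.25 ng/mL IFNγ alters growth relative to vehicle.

Fill every well with cytokine-free medium first, and allow an equal recovery of at least 90 minutes before dosing. IFNγ given straight after fragmentation reduces the number of organoids that establish. The luminometer reports that loss as less light, indistinguishable from slower growth, and vehicle normalization leaves the error intact.

A convenient schedule is to seed on day 0, dose on day 1, refresh on day 3, withdraw on day 5 and read on day 6. Five days of exposure can deplete stem cells, so four is a working limit, although not proven safe.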